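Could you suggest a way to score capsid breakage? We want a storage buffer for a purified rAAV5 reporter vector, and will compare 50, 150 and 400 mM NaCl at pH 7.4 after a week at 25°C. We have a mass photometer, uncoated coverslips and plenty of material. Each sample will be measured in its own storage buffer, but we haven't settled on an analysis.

The variable you are testing can act on the measurement as well as on the sample. An instrument that counts arrivals at a surface may register fleeting visits as spurious small objects. Anything that alters attraction to that surface could then alter the apparent amount of debris.

Salt screens the charges on both capsid and glass. With rAAV8 in PBS, broad counts below 2 MDa accompany capsid unbinding, probably because of transient contacts, and fade when heating makes the capsids stick. I can't say whether rAAV5 does this, or which way salt would move it. The risk is that you would select the stickiest condition and call it the most protective.

Don't equate low-mass counts with breakage, even with matched buffer blanks, since those cannot reproduce a background that needs capsids. Record fresh and stored samples at every salt level, retaining negative masses. In mirrored capsid windows, divide unbinding events by binding plus unbinding events. If counts from 0 to 2 MDa and from −2 to 0 MDa both follow that fraction, suspect the artifact. Subtracting the fresh sample or the negative side is not a dependable correction.

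Score breakage by sedimentation velocity at 230 and 260 nm, looking for species slower than capsids, and leave any unconfirmed photometry counts unassigned.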